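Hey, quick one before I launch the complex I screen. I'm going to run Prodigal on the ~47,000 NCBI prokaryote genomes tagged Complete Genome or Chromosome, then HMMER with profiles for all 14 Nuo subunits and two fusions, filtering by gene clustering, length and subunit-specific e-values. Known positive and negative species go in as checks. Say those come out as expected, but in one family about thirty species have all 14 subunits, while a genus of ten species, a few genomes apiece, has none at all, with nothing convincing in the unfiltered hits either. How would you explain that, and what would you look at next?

An empty result requires either that the genes are absent or that something hides all fourteen at once. Because the unfiltered hits are also empty, the clustering and length filters cannot be responsible. Profile sensitivity is a poor explanation too, since the same profiles recover every subunit in close relatives.

Prodigal does rely on intact reading frames and the right genetic code. A reassigned stop codon or frequent sequencing frameshifts could fragment proteins without affecting the check species. However, a code change confined to one genus would be exceptional, and either problem should leave recognisable pieces of conserved subunits such as NuoB, NuoD and NuoH. Damage severe enough to erase them all would also give conspicuously short proteins throughout the genome.

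The screen also assumes that the assembly contains the locus. Chromosome-level records can have gaps or omit plasmids, and one gap could remove a whole operon. That could explain one genome, but hardly a few dozen across ten species.

The likeliest explanation is real absence of complex I, through a single loss in the genus's common ancestor. The next step is to map presence onto a core-gene tree of the family. A genus nested among carriers supports loss, whereas one that is sister to them all leaves open a gain by the others. Comparing the genes flanking nuo in relatives may then locate the deletion, and a translated nucleotide search can find remnants while bypassing gene calling. Finally, searching for NDH-2, Na⁺-translocating Nqr, Rnf, quinone synthesis and terminal oxidases, alongside genome size and habitat, should show whether the genus reoxidises NADH by another respiratory route or has moved towards fermentation or host dependence.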